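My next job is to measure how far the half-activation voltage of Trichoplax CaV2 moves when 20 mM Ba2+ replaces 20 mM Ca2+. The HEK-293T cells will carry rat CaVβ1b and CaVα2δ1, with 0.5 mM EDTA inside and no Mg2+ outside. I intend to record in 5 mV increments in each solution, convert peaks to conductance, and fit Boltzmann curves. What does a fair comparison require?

Both fits need peaks that depend on voltage alone. Ca2+ will give me that, but in Ba2+ this channel delivers less current as the pulses accumulate. My late, more positive steps would be undersized, and I could mistake the resulting change in shape for an effect of the ion on activation. Doubling my rests from 30 to 60 s would not cure it.

What does stop it is a 50 ms hyperpolarization to -200 mV leading straight into each test voltage. I will include that from sweep one, with the cell sitting at -100 mV for the 30 s between sweeps. The Ca2+ currents appear indifferent to this prepulse across test voltages, but they get it too, so that the protocols match.

The Ba2+ amplitude will hold at a lower level than a first plain step would give, so I should not blame the transfection for that. I will fit both prepulsed data sets, subtract the Ca2+ midpoint from the Ba2+ midpoint, and report the shift together with the waveform.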